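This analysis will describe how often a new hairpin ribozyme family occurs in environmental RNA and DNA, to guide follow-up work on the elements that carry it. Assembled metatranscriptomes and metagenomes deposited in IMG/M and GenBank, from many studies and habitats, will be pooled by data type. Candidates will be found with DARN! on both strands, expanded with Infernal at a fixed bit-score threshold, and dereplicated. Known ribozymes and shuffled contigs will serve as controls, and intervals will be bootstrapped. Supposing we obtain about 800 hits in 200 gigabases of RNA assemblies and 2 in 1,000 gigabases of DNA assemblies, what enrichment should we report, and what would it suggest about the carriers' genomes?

Let's put both counts on one scale. We have 4 hits per gigabase in RNA and 0.002 in DNA, a ratio of 2,000. At the RNA rate, we would have expected 4,000 DNA hits.

Could different habitat coverage explain that? Carrier habitats would have to be about 2,000 times better represented in the RNA pool. Even if they supplied all our RNA, they could contribute only about half a gigabase of our DNA. Across broad collections, a severalfold imbalance is plausible, but one that extreme is unlikely.

Could we be seeing abundant transcripts from DNA too rare to assemble? That can happen for individual elements, but assembly and dereplication blunt expression differences, and hundreds of distinct DNA-encoded elements should leave more than two traces in a terabase.

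Those two hits do limit our precision. Bootstrap resamples will sometimes contain neither, so an exact Poisson interval is more useful, giving roughly 550 to 17,000 from counting error alone.

We should report about 2,000-fold enrichment in RNA per assembled base, with the raw counts and that interval. It suggests that the carriers mostly have RNA genomes and replicate without a DNA stage, as viroid-like elements and RNA viruses do, so our follow-up should target RNA.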